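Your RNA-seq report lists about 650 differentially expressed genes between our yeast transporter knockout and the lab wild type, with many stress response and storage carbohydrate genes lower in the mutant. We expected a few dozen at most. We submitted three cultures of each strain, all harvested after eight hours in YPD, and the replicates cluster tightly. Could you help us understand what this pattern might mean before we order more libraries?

The likeliest explanation is that the strains were at different growth stages at harvest. By eight hours in YPD, cultures can be running low on glucose, which induces stress, glycogen and trehalose genes. A slower mutant would have more glucose left and show your pattern, with equally tight replicates.

I'd hold the order and check these in turn:

- For growth stage, compare any recorded harvest ODs and look at the existing counts. Higher ribosomal protein genes and HXT1 in the mutant, with lower HXK1 and respiratory genes, would fit. A growth curve with glucose measurements would test this in a day.
- The lab wild type may not be the knockout's parent. Check its history, and examine the reads for marker differences, variants and shifts across whole chromosomes. A mismatch calls for the true parent or a fresh deletion.
- The transporter may affect PKA or TOR signaling, which control these genes. This becomes the leading explanation if the pattern survives matching strains and growth stage.

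For the repeat, grow both strains for at least four doublings and harvest at the same OD600, around 0.5, handling them quickly and identically. Run qPCR on HSP12, CTT1 and GSY2 first. If the differences vanish, new libraries should give a much shorter list. If they persist, include a complemented knockout in the sequencing.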